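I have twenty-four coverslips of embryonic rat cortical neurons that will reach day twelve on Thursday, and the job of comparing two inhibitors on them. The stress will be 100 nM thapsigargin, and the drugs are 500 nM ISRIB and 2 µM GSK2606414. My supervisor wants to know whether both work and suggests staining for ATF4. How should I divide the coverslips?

Staining them all could make ISRIB look dead. In this preparation both drugs restore translation partly and about equally, yet only the PERK inhibitor, GSK2606414, strongly lowers ATF4. Other labs' results are mixed, so I want to see both outputs for myself.

I'll make four groups of six: vehicle, thapsigargin alone, and thapsigargin with each drug. Three coverslips per group get homopropargylglycine labeling of new protein at five hours, and three get ATF4 and MAP2 staining at six. Any drug that recovers some neuronal synthesis goes into my report as working.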